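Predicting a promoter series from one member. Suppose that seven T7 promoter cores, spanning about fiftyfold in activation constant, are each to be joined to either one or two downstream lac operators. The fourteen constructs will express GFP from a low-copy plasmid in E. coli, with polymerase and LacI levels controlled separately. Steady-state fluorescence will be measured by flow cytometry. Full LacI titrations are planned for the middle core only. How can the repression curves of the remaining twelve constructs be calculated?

The usual approach treats polymerase and repressor as competitors for the promoter, which wrongly implies that enough repressor brings every construct to the same background. Repressed T7 promoters level off above it. The height of this floor depends on the operator and grows with drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. The residual output is T7 transcription, although its mechanism is unknown. Polymerase might reach newly replicated DNA before the repressor does, or occasionally initiate while repressor is bound.

The remedy is a term outside the binding fraction:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

G is output and R is repressor level. Amplitude α, background β and exponent m are common to the series. The single and double operators each need their own K_R, n and δ. One practical fitting procedure follows.

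1. Calibrate T and R by substituting a reporter for each gene.
2. Titrate polymerase without LacI, letting m vary; 1.34 works for T7. Find the other cores' K_A values from unrepressed output at subsaturating polymerase.
3. Reject any operator that drives expression by itself. Read all fourteen constructs without polymerase, since joining the parts sometimes creates host-driven activity. Adding this activity to β is a serviceable correction.
4. Titrate LacI on the middle core at fixed drive, and fit K_R, n and δ for each arrangement. Verify that LacI continues to rise along the plateau, because inducer saturation also flattens a curve.
5. Insert each remaining core's drive to calculate its curve.

With δx, parameters transfer across a hundredfold range of drive, usually with errors within 1.5-fold. That is an average over the whole curve, so the floor needs its own check.

Where a titration descends to the no-polymerase control, omit δ at that drive only. Where it plateaus higher, measure a core far from the middle one and compare it with the prediction on a log scale. Use δ throughout the series if the floor matches, and otherwise titrate each construct.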